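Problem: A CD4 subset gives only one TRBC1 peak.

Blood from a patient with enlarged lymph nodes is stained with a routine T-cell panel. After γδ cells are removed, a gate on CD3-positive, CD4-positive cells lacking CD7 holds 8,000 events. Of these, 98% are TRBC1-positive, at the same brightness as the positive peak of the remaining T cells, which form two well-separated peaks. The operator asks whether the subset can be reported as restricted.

Interpretation: Yes, the ordinary reading applies. A TRBC1-only result becomes doubtful when the suspect cells stain dimly, between the normal negative and positive peaks. Such subsets are frequent artefacts, particularly misleading when the gate was drawn on TRBC1 itself, and they need TRBC2 co-staining or an independent clonality assay. Here the cells are as bright as normal TRBC1-positive cells, so that concern does not arise.

Action: Keep the gate based on CD7 loss and divide its TRBC1-positive events by its total events. The result, 98%, comfortably exceeds the usual 85% threshold, which your laboratory should have verified locally. The event count is well above the minimum of 200, and the two background peaks show that the stain worked. No additional tube is needed to establish restriction.

Report: State that a CD4-positive, CD7-negative αβ T-cell population shows TRBC1 restriction, supporting clonality. Give its size as a percentage of lymphocytes and describe its full phenotype. Whether it represents lymphoma depends on morphology, the lymph node findings and the clinical picture.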